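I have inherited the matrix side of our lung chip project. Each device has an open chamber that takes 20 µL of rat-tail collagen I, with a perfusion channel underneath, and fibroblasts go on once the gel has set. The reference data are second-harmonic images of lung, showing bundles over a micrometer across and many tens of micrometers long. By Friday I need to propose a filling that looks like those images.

The chip changes the container, but fiber size is still decided during assembly. My first thought is to set the gel at 4 °C. That enlarges fibers, though probably not enough. Crowding with polyethylene glycol (PEG) should get closer. I might have expected extra nuclei and a finer mesh, but at high occupancy it promotes long, thick bundles.

The important choice is 8 kDa PEG at 100% fractional volume occupancy, about 200 mg/mL. Bigger polymers at that occupancy would give me smaller fibers, perhaps because viscosity hinders assembly, and omitting PEG would give the finest.

I will bring collagen to pH 7.5 at 2.25 mg/mL, add an equal volume of 400 mg/mL PEG in PBS, and load promptly. After an hour at 37 °C, the chambers get two PBS washes.

The evidence behind this recipe is narrow, so I will bracket the dose in spare chips and image them just as the lung was imaged. I also need stiffness readings, since bundling could stiffen the gel severalfold and my fibroblasts may respond to that.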